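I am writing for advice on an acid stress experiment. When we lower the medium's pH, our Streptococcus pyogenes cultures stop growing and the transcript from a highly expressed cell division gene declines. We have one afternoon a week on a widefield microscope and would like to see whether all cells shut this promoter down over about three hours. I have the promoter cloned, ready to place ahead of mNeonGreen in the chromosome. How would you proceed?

A reporter can reveal shutdown only if it is visible beforehand and disappears appreciably afterward. In S. pyogenes, the ssrA degradation tag that meets both needs over hours ends in LDD, the variant often dismissed as stable. Expect it to lose around half its signal in three hours without synthesis. Untagged mNeonGreen changes little in that time, and the customary ASV variant is barely visible at single copy.

Fuse the species' complete tag, with the LDD ending and a stop, to codon-optimized mNeonGreen. Put promoterless and untagged versions at the same locus. Using RPMI-based medium, try 300 ms exposures at 100× and make sure unstressed cells stand well above background.

Next, check spectinomycin susceptibility and block translation with 100 µg/mL, keeping a water control. Subtract background and compute k = −ln(F(t)/F(0))/t, giving a half-life of ln(2)/k.

The expected rate comes from antibiotic-treated cultures of a single strain, and acid may alter both degradation and fluorescence. Repeat the block at your low pH. Only brightness beyond that of the blocked cells supports ongoing expression.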